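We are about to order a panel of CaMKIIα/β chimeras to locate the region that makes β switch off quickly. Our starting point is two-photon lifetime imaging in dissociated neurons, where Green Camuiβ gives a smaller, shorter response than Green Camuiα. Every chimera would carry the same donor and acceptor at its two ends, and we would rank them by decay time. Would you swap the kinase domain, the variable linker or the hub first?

A ranking made now could identify the region that tolerates your tags and mislabel it as the region controlling shutoff. Double tagging spares α assembly but apparently leaves a substantial share of β outside full holoenzymes. Subunits need neighbours to phosphorylate them for lasting activity, so any swap that restores assembly could look like a kinetic hit.

Hold the order and test the parents. Express both sensors and their singly tagged counterparts separately in HEK293 cells for two days. Separate the cleared lysates on Superose 6, following GFP fluorescence, and compare the holoenzyme peak area with later peaks. Check on a denaturing gel that the smaller material is uncleaved.

If β assembles badly, adjust its tag placement or linkers, then repeat the chromatography and neuronal imaging. You need both, because the existing evidence is from lysates and native subunits may partly compensate in neurons.

Should the difference vanish, there may be nothing to map. Should it survive, swap all three regions, and size every chimera before interpreting its decay or calibrated amplitude.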